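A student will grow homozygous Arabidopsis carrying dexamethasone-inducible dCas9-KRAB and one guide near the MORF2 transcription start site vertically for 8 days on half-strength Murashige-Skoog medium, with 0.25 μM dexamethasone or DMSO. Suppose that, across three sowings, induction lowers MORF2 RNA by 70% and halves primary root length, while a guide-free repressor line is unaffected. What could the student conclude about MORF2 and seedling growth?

I first wonder whether the timing works. Induction takes hours, while most of an eight-day root forms after about day three, so there is time for MORF2 protein to be diluted and plastid editing to suffer. Could the inducer run out? A 30 mL plate holds roughly 7.5 nmol, and the seedlings occupy well under 1% of its volume. Depletion is unlikely, and would only weaken the effect.

Next I weigh the burden of the induction system. It would have to account for much of a 50% loss in length, yet the guide-free line shows none. Assuming comparable repressor expression, I can set that aside.

That leaves the single guide silencing something else. With roughly 270 million positions across both strands, I expect about one chance match to a 12-base seed plus PAM, and more weak matches. Such a site must also lie near a transcription start, repress effectively and affect a gene that limits growth. A close neighbour of MORF2 could be affected too, which is easy to check. Both are much less likely explanations than the measured 70% knockdown of a gene needed for chloroplast development.

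I would conclude that the results support a requirement for normal MORF2 expression in seedling growth, with partial knockdown halving primary root length under these conditions. A second guide or a guide-resistant rescue would secure the attribution. I wouldn't claim a direct role in roots, because impaired chloroplasts in the shoot could slow them by supplying less sugar.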